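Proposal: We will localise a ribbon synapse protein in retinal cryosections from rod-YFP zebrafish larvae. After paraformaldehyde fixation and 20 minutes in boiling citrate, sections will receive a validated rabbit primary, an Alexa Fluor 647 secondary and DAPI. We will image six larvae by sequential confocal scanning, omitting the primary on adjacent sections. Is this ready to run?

Review: I paused at the boiling of tissue that is already fluorescent, because strong signals often persist through steps assumed to remove them. Rod YFP can survive retrieval that quenches GFP, and then pass for antibody staining in rods. That varies between labs, so anyone reusing the green channel should first check unstained, boiled sections.

To mislead, however, the surviving light must reach the channel in which the target is read. YFP overlaps 488 dyes, whereas your secondary is excited by a red laser and read in far-red, where YFP contributes effectively nothing. Your interpretation is the same whether it survives or not, and the adjacent sections already cover background. There is no need for a bleaching step or a different line. Run it as written, and score the protein in the 647 channel.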